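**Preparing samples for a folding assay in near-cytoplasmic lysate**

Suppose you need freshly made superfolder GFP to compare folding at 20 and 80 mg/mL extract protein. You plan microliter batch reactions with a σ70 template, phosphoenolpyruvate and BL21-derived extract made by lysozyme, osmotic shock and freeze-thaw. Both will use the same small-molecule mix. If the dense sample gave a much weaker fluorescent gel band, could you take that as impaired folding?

**Diagnosis:** A weak band alone does not show a folding defect. Dense extract needs more nucleoside triphosphates (NTPs) and makes less protein at standard levels, most likely through faster nucleotide use.

**Remedy:** Tune synthesis first. Take 1× as 1.0 mM each ATP and GTP and 0.67 mM each CTP and UTP. Titrate the 80 mg/mL reaction from 1× to about 6×, since the optimum with phosphoenolpyruvate differs from that with other energy sources. Hold the dilute reference at 1×, as supplementation inhibits it. Compare unboiled SDS-PAGE bands with purified GFP to separate product from the extract's autofluorescence.

**What would change the diagnosis:** Include a dense 1× sample with reduced magnesium. If that alone restores yield, shift your suspicion from nucleotide use to excess free magnesium. If an immunoblot shows normal total GFP despite weak fluorescence, folding or chromophore maturation deserves attention.

**Decision:** Run the dense folding assay at its best NTP level, and judge folding by fluorescence per amount of GFP made.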